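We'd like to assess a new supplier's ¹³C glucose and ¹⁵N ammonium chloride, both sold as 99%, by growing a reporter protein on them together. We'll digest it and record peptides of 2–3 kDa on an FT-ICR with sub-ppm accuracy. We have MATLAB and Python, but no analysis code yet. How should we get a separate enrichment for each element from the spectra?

You'll be inferring two numbers by comparison with a model, for samples very unlike those that everyday software is written for. A program can accept such unusual inputs and quietly return predictions poorer than your data.

For you, the temptation will be to type 99% into a natural-abundance simulator. Shortfalls in carbon and nitrogen labeling produce similar envelopes and are told apart mainly by tiny mass differences, so you could end up blaming the wrong reagent.

In particular, avoid simply editing the abundances in MATLAB's isotopicdist. Near full enrichment its peptide masses can be more than 5 ppm wrong, probably owing to its default Fourier setup, though this is not well studied. You need 1 ppm.

Use emass, or combine atomic distributions successively in Python. At each nominal mass, sum over pairs with probabilities p and q to get abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P. Check the 100% case against a hand-calculated mass. Then search a grid of both enrichments, refining to 0.1 percentage point and matching peaks within 1 ppm, and take the pair at the bottom of a compact well in the intensity error.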